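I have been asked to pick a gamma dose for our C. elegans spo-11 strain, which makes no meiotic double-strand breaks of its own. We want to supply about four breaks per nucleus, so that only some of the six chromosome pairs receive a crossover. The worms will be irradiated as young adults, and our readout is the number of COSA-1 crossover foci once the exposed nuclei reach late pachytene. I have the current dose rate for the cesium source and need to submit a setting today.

The usual figure is 2 to 2.3 breaks per nucleus per Gy. Is there any reason to avoid it here?

It misleads when the goal is a number of RAD-51 foci. An hour after irradiation, wild-type mid-pachytene nuclei gain only about 0.7 of those per Gy, so the dose has to come from direct counts. Laboratories have had mixed results on that shortfall, and anyone scoring RAD-51 should check it with their own dose series.

Our readout, though, is COSA-1. The standard yield was inferred partly from crossover markers at low doses, which is just how I intend to use it. Nothing in my calculation requires a break to appear as a RAD-51 focus. Tripling the dose would push most chromosome pairs toward a crossover and spoil the partial rescue we want.

I will therefore divide four by 2 to 2.3, which gives 1.7 to 2 Gy, and request 2 Gy. I will keep unirradiated siblings as the baseline and confirm in the first batch that most nuclei have fewer than six COSA-1 foci.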